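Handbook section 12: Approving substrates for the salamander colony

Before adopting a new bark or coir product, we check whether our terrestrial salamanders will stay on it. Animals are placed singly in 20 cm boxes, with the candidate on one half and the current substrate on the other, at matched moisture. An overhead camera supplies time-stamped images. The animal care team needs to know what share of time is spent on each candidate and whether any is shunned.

These images accumulate as an animal sits after handling, explores and eventually rests. An hour may capture only the first stages, giving about 50% for a material that is later shunned.

1. Record for about 24 hours, under infrared when dark. Duration matters most, because resting preferences emerge slowly.
2. Score one image every 15 minutes by eye. Sparse scoring barely shifts the average and works on dark bark, where tracking software struggles.
3. Omit the central 2.5 cm, where positions are ambiguous. Calculate 100 × candidate / (candidate + current) for each animal.
4. Use more than 16 animals if possible, since individuals vary. Test against 50% with a Wilcoxon signed-rank test, controlling the false discovery rate across candidates.
5. Confirm visits to both halves, plot hourly and cumulative occupancy, and extend runs that still drift. The suggested duration comes from one toad species on sand and may not suit salamanders.
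6. Log any brief test showing no preference as inconclusive, and repeat it for a full day. Its confidence interval cannot limit avoidance in hours nobody observed.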